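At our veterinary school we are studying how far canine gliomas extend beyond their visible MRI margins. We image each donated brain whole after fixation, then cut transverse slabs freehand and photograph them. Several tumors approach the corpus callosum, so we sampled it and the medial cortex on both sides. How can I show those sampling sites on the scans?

The two halves of one cut face can come from different levels of the scan. Hemispheres spread or close up on the bench and probably slip rostrocaudally, leaving a discontinuity beside your samples that no gently bending sheet can capture.

Segment each hemisphere in 3D and run a complete registration for each, comparing modality independent neighborhood descriptors at MRI resolution. Go from rigid to affine to an in-plane Gaussian radial basis warp with around 32 control points. The essential last pass varies their depth and in-plane positions together, undoing stretches that were hiding depth errors. Do not stop at 3 mm of depth, as human brains can need about double that and you have yet to establish the range in dogs.

Plot your sites using T = wT_left + (1 − w)T_right. Try ramping w smoothly from one to zero across the midline, keeping the callosum aligned and unfolded. The ramp is untested and blending is backed only by appearance, so check vessels or other independent landmarks before reporting invasion distances.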